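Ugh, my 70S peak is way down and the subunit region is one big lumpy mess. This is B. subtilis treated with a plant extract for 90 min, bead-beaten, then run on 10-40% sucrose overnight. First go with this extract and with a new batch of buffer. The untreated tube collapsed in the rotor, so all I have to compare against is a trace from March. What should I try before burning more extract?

Run untreated cells in the new buffer alongside untreated cells in freshly remade buffer. My first suspect is that batch, because too little magnesium splits 70S, and B. subtilis ribosomes are particularly sensitive. The March trace can't separate a preparation problem from an extract effect.

Try 20 mM Tris pH 7.5, 15 mM magnesium acetate, 100 mM NH4Cl and 2 mM DTT, made from different stocks, for both lysis and sucrose. Split one culture four ways, testing each buffer with bead-beating and with gentle lysis. These are the causes I'd consider, in order:

- If only the suspect buffer gives the mess, discard it along with any sucrose solutions made from it.
- If both bead-beaten samples look bad, blame heat or shear. Use three 20-second bursts with ice between, or switch to 1 mg/ml lysozyme with freeze-thaw and RNase-free DNase.
- If all four look bad, check their RNA on a gel. Smeared rRNA calls for clean solutions and faster, colder handling, while intact rRNA points to the gradients or overloading. Aim for 5 to 8 A260 units in an SW41-sized tube.
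- If all four look good, the extract becomes the likely cause, although 90 minutes is long enough for dying cells to degrade their ribosomes.

If you saved treated lysate or fractions, run that RNA today, since degradation would explain the lumps without costing any extract.

Once the control looks right, treat a small culture for 15 to 30 minutes at a dose that only slows growth, and wash the cells before lysis. Include a vehicle control and untreated lysate spiked with a little extract, because plant polyphenols can bind magnesium, aggregate ribosomes and absorb UV. Damage in the spiked sample means the effect doesn't need living cells.

The collapsed tube was most likely underfilled, so fill thin-wall tubes to within 2 to 3 mm of the rim, and freeze spare control lysate next time.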